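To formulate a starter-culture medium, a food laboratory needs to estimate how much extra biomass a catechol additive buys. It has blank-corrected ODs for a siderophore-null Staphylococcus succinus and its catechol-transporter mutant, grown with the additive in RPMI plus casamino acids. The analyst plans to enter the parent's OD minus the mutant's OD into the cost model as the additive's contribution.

Let growth be f(accessible iron). Write b for transporter-independent iron and a for iron delivered by the additive. Casamino acids can contribute catechol-like carriers, delivering c.

If both deliveries require the transporter, the strain difference is f(b + c + a) − f(b), which can be positive even when a = 0.

Subtracting an additive-free parent instead gives f(b + c + a) − f(b + c), which vanishes if c already saturates growth.

Therefore, eliminate c first. Use defined medium, verify that both strains grow poorly unaided but well with iron, and enter the parent's gain, f(b + a) − f(b), into the model.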